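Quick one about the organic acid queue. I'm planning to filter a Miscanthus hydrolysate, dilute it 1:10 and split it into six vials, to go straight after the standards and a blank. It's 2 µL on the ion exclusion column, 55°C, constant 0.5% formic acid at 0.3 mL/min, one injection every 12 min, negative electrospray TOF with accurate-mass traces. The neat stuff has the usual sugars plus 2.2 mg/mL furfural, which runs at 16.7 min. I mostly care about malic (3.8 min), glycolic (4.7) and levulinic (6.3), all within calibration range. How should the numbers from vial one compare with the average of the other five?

The first vial differs from the others in what precedes it. It follows a blank, while vials two to six follow hydrolysate. With constant eluent and a 12-minute cycle, furfural emerges at 16.7 minus 12, or 4.7 minutes, in the next run. It therefore coincides with glycolic acid in the last five vials, but not in vial one or the standards. Any effect would not cancel through calibration.

The question is whether that overlap changes the signal. Furfural, at 96 Da, cannot enter the glycolate trace at m/z 75.009, so it would have to act through ion suppression. After dilution, each injection contains 0.44 µg, or about 4.6 nmol. Spread over a peak of roughly 0.15 to 0.3 mL, that is about 15 to 30 µM, against more than 100 mM formic acid continuously entering the source. Furfural is also volatile, neutral, weakly surface-active and without a readily lost proton. It should compete very poorly for negative charge, making suppression beyond ordinary injection scatter unlikely. Other late compounds, such as phenolics, could ionise better, but they would be diluted, broadened and would need to land on an analyte peak. Nothing given points to that.

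Sugars are a separate difference from neat standards, since they elute early and may suppress malic acid. That could affect absolute accuracy, which a spike recovery would check, but all six vials contain the same sugars, so it does cancel in this comparison.

Vial one should agree with the average of the other five within normal repeatability, roughly a few percent, for malic, glycolic and levulinic acids alike. Furfural will overlap glycolic acid from vial two onwards, but is unlikely to produce a measurable step, and the 12-minute queue can run as planned.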